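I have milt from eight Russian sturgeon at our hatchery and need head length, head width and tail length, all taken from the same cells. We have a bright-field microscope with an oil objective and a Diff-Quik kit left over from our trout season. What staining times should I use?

**Best answer:** These measurements come from the outline that staining leaves, so any change the stain makes to a cell enters your data. Diff-Quik swells Russian sturgeon sperm heads despite fixation, and plain eosin swells them too. Dips brief enough to spare the head leave the tail barely visible.

Use Spermac. Fix smears in its fixative for 5 minutes, dry at 37 °C for 15 minutes, then give 1 minute each in A, B and C, washing in tap water after each. Air-dry and photograph at 1000×. Both parts show clearly, with dimensions near electron microscopy values.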